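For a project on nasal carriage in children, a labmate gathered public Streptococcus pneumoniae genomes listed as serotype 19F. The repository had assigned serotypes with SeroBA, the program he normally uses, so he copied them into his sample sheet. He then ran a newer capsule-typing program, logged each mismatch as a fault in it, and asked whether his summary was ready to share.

He should run SeroBA himself first. Stored calls may not reproduce, and a systematic shift would be blamed on the newer program. The evidence comes from Salmonella, so he should measure the matching fraction here. For each recurring conflict, he should build a capsule-locus tree with confirmed references and undisputed isolates, then cluster core alleles and gene content. He can relabel when these and his own calls agree, leaving other conflicts open for serology. Borrowing the nearest genome's serotype would mislead, because close relatives can carry different capsules.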